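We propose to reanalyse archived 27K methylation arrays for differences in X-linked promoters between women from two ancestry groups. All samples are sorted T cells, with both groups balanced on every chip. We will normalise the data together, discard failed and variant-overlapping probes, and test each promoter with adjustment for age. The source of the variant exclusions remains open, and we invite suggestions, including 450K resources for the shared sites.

Reviewers often fear that population is confounded with processing, but the balanced chips answer that. I would spend the effort on the open choice, where you will be selecting a genome-wide resource to serve one atypical chromosome. Resources tend to be chosen for size and popularity, and neither reveals whether an awkward minority of cases was included. When it wasn't, those cases escape screening unnoticed.

This would be costly in your design, because allele frequencies differ between ancestry groups. An unflagged variant under an X probe could produce just the sort of group difference you hope to find, inflating your tally of epigenetic effects.

Among 450K resources, polymorphic lists are known to treat the sex chromosomes unequally, so their overall rates cannot be scaled to the X. Chen 2013 offers no X or Y polymorphic probes at all, although its cross-reactive companion covers both. The underlying variant release is a likely explanation, but definitions vary too. Whether a dedicated 27K list has a similar omission needs checking.

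I recommend intersecting every candidate with the 27K manifest and counting unique probes on each chromosome, keeping polymorphic and cross-reactive lists apart. Reject any with an empty X row. Choose a recent variant annotation with a 1% frequency threshold, and verify it against the 27K probe positions, since a shared site need not mean an identical probe. Such annotations flag about 150–180 X probes on the 450K. Your smaller array should lose fewer, so put its own count, with the reference version, in the proposal.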